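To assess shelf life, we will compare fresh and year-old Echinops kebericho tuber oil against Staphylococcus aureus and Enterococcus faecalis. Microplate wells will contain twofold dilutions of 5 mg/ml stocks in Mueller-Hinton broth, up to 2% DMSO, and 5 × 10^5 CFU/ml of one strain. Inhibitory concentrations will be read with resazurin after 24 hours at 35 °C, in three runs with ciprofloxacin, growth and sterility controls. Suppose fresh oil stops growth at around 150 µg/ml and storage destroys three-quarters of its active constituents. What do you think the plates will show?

If a quarter of the active material remains, you need four times as much oil to deliver the same inhibitory dose, assuming the breakdown products contribute little activity. The question is whether your plates preserve that proportion.

Broth microdilution was developed for water-soluble, nonvolatile antibiotics, and it assumes that what you add stays available in the well. An essential oil can evaporate, stick to plastic or separate into droplets. However, a similar fractional loss from both oils leaves their ratio intact, and your fresh value already includes such losses. To move the result by a whole well, availability would have to differ about twofold between them. The extra oil at the aged endpoint could retain some active material in droplets, but that endpoint is only about 0.06% oil, a modest loading for this assay. This oil is also rich in relatively nonvolatile sesquiterpenoids. With well-mixed dilutions and sealed plates, I wouldn't expect these effects to hide a fourfold change.

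You might also wonder whether DMSO contributes to the inhibition, particularly as the aged oil's endpoint could contain more of it. Both species generally grow well at 2%, and stopping growth takes several times that concentration. If the solvent is diluted along with the oil, your endpoint wells will contain less still. Including 2% DMSO in a growth control would document this, but it is an unlikely explanation for activity.

I expect the year-old oil to inhibit at about 600 µg/ml, two doubling dilutions above the fresh oil. In your series from 5 mg/ml, that means about 625 versus 156 µg/ml for each strain with that fresh value. Aged-oil wells should stay blue at 625 and above and turn pink at 313 and below, while fresh-oil wells stay blue down to 156. Individual runs may differ by one dilution.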